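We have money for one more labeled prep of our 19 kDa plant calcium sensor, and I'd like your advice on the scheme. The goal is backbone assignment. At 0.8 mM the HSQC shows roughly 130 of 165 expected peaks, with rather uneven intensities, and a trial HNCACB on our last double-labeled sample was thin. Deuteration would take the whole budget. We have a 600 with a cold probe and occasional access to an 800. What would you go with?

I'd make ordinary 13C/15N protein, but only after improving the sample conditions. A well-behaved 19 kDa protein should be assignable on your 600. Uneven intensities and 35 missing peaks suggest conformational exchange or self-association, and deuteration won't remove exchange broadening.

Test leftover protein first. My leading suspect is partial calcium occupancy, so add CaCl2 in steps to 5 to 10 mM in a phosphate-free buffer, such as 20 mM MES at pH 6.5 with 100 mM KCl, plus TCEP if there are cysteines. Next, dilute to 0.2 mM, since sharper lines would indicate association. If so, work at 0.3 to 0.4 mM or try 5 to 10 mM CHAPS. Also compare 25 and 35 °C. If you know a target peptide, binding it may lock the protein into one state.

Once you see about 150 reasonably even peaks, make the prep. Collect HNCO, HNCA, HN(CO)CA and CBCA(CO)NH, then give HNCACB three or four days, as it is insensitive even on good samples. Use the 800 for a 15N NOESY-HSQC to bridge gaps, bearing in mind that higher field can worsen exchange broadening.

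Deuteration with TROSY earns its cost if the lines remain uniformly broad and 15N relaxation gives a correlation time above roughly 15 ns, as a stable dimer would.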